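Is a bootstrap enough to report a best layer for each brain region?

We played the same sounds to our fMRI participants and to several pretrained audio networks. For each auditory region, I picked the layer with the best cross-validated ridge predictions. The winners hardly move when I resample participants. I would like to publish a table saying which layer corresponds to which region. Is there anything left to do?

Best answer: Yes, repeat the assignment with representational similarity analysis (RSA). Every bootstrap sample used the same metric, and a layer can replicate almost perfectly across listeners yet move substantially when the metric changes. Ridge reweights units, so it can ignore features the brain lacks. RSA counts those features against the layer. Neither is known to be correct.

For each layer and each participant's region, compute one minus the Pearson correlation between the patterns for every pair of sounds. Pick the layer whose dissimilarities have the highest Spearman correlation with the region's, and score it on held-out sounds.

Keep networks that beat a spectrotemporal baseline, convert winners to depth as (index − 1)/(number of layers − 1), and average over participants. Across network-region pairs, correlate ridge depths with RSA depths. Then correlate each metric's depths between halves of your participants.

Poor agreement between halves means noise. If halves agree far better than metrics do, more participants are unlikely to help. Show both assignments in your table and claim only what they share, which may be just the order of the regions.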